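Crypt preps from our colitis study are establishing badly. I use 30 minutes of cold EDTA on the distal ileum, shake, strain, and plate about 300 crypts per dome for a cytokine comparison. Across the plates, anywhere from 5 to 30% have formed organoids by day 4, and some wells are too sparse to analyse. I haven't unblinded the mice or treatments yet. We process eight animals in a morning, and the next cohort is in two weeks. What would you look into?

My first suspect is the time tissue spends waiting when you process eight animals. Plot establishment against processing order using the coded IDs, and check whether variation is mostly between mice or between replicate domes.

1. A decline with waiting time points to handling. Work in pairs of mice, flush immediately with ice-cold PBS, and aim to plate within about 90 minutes. Have a colleague balance groups across batches.

2. Variation between preps regardless of order suggests inconsistent release. Collect three or four shake fractions, choose the richest in intact crypts, and spin at about 200 g to leave single cells behind. Count only intact crypts.

3. Disagreement between replicate domes suggests settling. Remix the cold suspension every few domes.

4. Poor growth from clean, prompt preps may reflect disease, depending on ileal involvement in your model. Save adjacent tissue for histology, and set exclusion rules before unblinding.

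Before the next cohort, split one healthy ileum between immediate and two-hour-delayed processing, each with and without 10 µM Y-27632 for the first two days. If everything grows poorly, replace the R-spondin and matrix. If you add IFNγ at plating, also compare that with adding it 24 hours later. Even low doses can reduce establishment straight after mechanical passage, though fresh crypts may behave differently.

For the cohort itself, plate spare domes and, if the question allows, compare cytokines after one passage at matched density, dosing the next day. That rescues sparse preps, although some effects of inflammation may fade in culture.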